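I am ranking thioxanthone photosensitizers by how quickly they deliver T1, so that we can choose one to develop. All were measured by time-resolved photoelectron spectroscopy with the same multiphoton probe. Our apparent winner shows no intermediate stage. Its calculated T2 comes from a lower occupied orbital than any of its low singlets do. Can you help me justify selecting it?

That lower orbital matters, because T2 will keep its deep hole on ionization and favor a high cation state. Your winner may simply have a slow step that you cannot detect. For every state in each candidate, remove the excited electron and calculate the energy needed to reach that cation state at the excited state's geometry. If your total probe energy barely covers it or falls short, suspend the ranking. Test the suspicion by timing T1 growth with transient absorption under identical pump and solvent conditions, or use an extreme-ultraviolet probe.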